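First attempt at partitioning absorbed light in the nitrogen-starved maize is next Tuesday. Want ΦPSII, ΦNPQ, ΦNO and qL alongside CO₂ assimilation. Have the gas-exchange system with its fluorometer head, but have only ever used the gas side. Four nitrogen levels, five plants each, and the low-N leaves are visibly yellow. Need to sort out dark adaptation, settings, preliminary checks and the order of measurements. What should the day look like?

I'd take dark readings on all twenty plants first, then measure each at one irradiance. At 20 to 30 minutes per plant, that fills a long day, so save light curves for a subset on Wednesday.

Practise this week on spare green and yellow plants. Choose a measuring beam that gives a steady Fo without creeping upwards, and check that the yellow leaves give enough signal. Start with a flash of about 8,000 µmol m⁻² s⁻¹ for 0.8 seconds and look for a plateau. Maize is hard to saturate in the light, so use multiphase flash for Fm′ if available. On Monday, mark a spot midway along each youngest fully expanded leaf, avoiding the midrib, then water and leave the plants in darkness overnight.

On Tuesday, run the warm-up checks, zero the fluorometer and record Fo and Fm at each mark in near darkness. Expect Fv/Fm around 0.78 to 0.80 in controls, and possibly lower with low N. Keep measuring intensity and gain fixed from then on.

Work in five blocks, each with one plant per nitrogen level in random order, giving every plant 30 to 60 minutes of bright light beforehand. Clamp on the same mark at 1,500 µmol m⁻² s⁻¹ with 10% blue, 420 ppm CO₂, 28 °C and a VPD near 1.5 kPa. When assimilation and fluorescence are steady, match the analysers and log gas exchange, Fs and Fm′, followed by a far-red dark pulse for Fo′.

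Calculate ΦPSII as 1 − Fs/Fm′, ΦNO as Fs/Fm and ΦNPQ as Fs/Fm′ − Fs/Fm. Then qL is (Fm′ − Fs)/(Fm′ − Fo′) × Fo′/Fs. If Fo′ is noisy, estimate it as Fo/(Fv/Fm + Fo/Fm′). Check that each plant is paired with its own Fm, as the software may reuse the last one.

Finally, yellow leaves absorb less than the default 0.84 or so. Measure absorptance with an integrating sphere, or estimate it from SPAD, before comparing electron transport with assimilation.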